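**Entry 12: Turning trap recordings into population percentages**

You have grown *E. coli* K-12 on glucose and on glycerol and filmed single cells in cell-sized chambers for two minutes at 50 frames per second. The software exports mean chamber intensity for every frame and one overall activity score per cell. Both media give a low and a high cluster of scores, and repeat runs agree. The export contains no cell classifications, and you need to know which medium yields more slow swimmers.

Reporting the size of the low cluster would count capable swimmers as slow whenever they spent most of the movie in a quiet spell. Tightly enclosed bacteria can pass in and out of such spells, possibly because walls interfere with flagellar bundling. Repeat runs share this error, and an apparent difference between media could reflect time spent quiet.

**Remedy**

1. Return to the frame-by-frame export. In a moving window of 250 frames, compute M(t) = SD(window)/SD(empty chamber).
2. Run dead and nonmotile cells at the same flow to establish their levels. Do not use those levels as a prefilter, which could cost you about half of the low cluster.
3. Combine the window values so that every cell has equal weight. If two modes emerge, fit two Gaussians and place the threshold where the weighted densities intersect. If they do not, report the distribution undivided.
4. Plot M(t) cell by cell. This is the decisive check, because a cell that visits both levels shows that the clusters at least partly reflect temporary states.
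5. Record each cell's quiet-spell durations and q, the proportion of its windows under the threshold. Provisionally label q > 0.9 persistently slow, q < 0.1 persistently fast, and the rest switching.
6. For each medium, give these three fractions, the observation time, and the number of persistently slow cells that match nonmotile controls. Give mean q separately as the share of time spent slow. If only two categories are allowed, use persistently slow and capable of fast swimming.

**Verification**

The size of the overcount is not well established, so compare your persistently slow fraction with the low cluster's weight. Vary the window and the untested cutoffs, and repeat with clipped movies. A fraction that is still declining at two minutes is an upper bound and calls for longer recordings. Bootstrap cultures and cells, since overlapping windows are dependent. Compare media in identical chambers, and confirm any claim about free swimming by unconfined tracking.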